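Dear student,

A hasty reader, seeing that a heat-set lentil gel squashes more easily with added calcium, would decide that calcium weakens the protein network. But calcium thickens the starting mixture, which holds bubbles that grow on heating, and those holes probably explain the softness. Any test that responds to two properties can mislead when we remember only one. That brings me to your project.

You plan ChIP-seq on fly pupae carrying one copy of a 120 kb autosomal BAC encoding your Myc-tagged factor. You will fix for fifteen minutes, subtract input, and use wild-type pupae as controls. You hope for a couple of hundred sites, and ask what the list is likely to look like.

Your samples also differ in something that the test registers but you aren't studying, so its effect will be credited to biology. Hardness reflects air as well as network, and peak height reflects DNA supply as well as occupancy. Air lowers its score, whereas your BAC should raise coverage 1.5-fold over its source interval, making nearby genes look bound.

Be prepared for a dense patch of doubtful peaks spanning that interval despite both controls. Copy number is the probable cause. The evidence is limited, but the patch can exceed a quarter of a list as short as yours.

Look up the clone's coordinates and exclude every call inside them, however convincing. Build the motif from what remains. Take back only peaks with independent evidence, such as a strong match near a well-defined summit, and record the rest as unresolved before you name any targets.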